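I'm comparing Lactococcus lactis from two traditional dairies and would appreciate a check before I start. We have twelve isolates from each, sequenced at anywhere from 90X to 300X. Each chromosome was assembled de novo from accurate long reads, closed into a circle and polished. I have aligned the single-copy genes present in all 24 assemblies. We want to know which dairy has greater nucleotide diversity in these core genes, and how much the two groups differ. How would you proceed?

Most people would average pairwise distances across the shared alignment, and that is right here. Unequal depth causes trouble when shallow, reference-mapped genomes lean toward the reference and variable sites drop out as failed calls. Your chromosomes are finished de novo assemblies, so no reference influenced their bases, and no depth cutoff is needed.

Keep all 24 isolates. For each pair, divide mismatches by aligned, ungapped positions, counting invariant ones. Average within each dairy for π and between dairies for Dxy, and label both as core-gene estimates.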